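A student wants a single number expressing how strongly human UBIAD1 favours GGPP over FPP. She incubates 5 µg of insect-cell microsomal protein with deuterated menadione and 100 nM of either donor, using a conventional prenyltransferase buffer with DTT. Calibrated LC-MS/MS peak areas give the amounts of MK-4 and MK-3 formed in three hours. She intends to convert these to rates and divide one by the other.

Measure each donor at 0, 0.1, 1, 10 and 30 mM added MgCl₂, and choose its supplement separately.

At concentration m, each rate equals its unsupplemented value times a factor, g(m) for GGPP or f(m) for FPP. The MK-4/MK-3 ratio is therefore R(m) = R(0) × g(m)/f(m).

The conventional supplement cancels only if those factors match. Here magnesium inhibits GGPP use (g < 1) but stimulates FPP use, like GPP use, through 30 mM (f > 1). Thus R shrinks, and must be quoted with m.

Laboratories report differing behaviour, so determine these factors and the pH optimum for each preparation.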